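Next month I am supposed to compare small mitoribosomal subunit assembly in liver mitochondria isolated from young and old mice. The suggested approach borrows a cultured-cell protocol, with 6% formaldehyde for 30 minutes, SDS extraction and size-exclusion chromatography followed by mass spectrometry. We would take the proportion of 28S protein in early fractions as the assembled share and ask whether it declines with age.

First I need to establish that the particle survives preparation from control liver mitochondria. In intact human U2OS cells, the borrowed protocol gives nothing but monomers for 28S proteins, despite preserving many other complexes. If liver behaves similarly, both ages would appear to have no assembled subunit, and any real difference would vanish.

Whether that result carries over to isolated mouse mitochondria is unsettled. Native extraction and size exclusion resolve the U2OS subunit well, so that is my starting point. I will extract spare, unfixed mitochondria without SDS, run them in native buffer and check that several 28S proteins share an early peak.

Should the schedule force us to fix samples, I will first immunoblot a 28S protein from fixed and unfixed mitochondria in SDS, with the crosslinks left in. It must shift to high mass before I interpret any elution profile. A different mitochondrial complex cannot serve as its proxy.

I will write the protocol around native separation and start the age comparison once the control material gives an assembled peak.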